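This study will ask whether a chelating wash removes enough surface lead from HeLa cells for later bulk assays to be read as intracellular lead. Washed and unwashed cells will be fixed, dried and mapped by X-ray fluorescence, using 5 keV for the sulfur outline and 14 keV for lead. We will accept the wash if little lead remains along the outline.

A quick overlay could pass a poor wash. Fixed, dried cells can appear to shrink under 5 keV mapping, for reasons still unresolved, so leftover surface lead recorded afterwards may look intracellular despite marker alignment. We will therefore acquire 14 keV first and 5 keV last, a serviceable sequence whose advantage is unproven. Because labs report differing outcomes, we will compare the sizes of scanned and unexposed cells on the stage before and after mapping. The wash will be judged only on cells that hold their size.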